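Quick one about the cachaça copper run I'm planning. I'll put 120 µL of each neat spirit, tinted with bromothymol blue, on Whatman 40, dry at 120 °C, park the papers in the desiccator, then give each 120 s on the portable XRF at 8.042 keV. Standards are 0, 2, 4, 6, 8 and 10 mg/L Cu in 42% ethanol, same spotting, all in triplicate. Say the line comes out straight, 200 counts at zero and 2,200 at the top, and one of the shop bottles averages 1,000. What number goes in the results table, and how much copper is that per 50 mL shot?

I start with the line, which rises 2,000 counts over 10 mg/L, giving 200 counts per mg/L on a background of 200. Before reading a shop bottle off it, I want to know whether copper in real cachaça gives the same signal as copper in plain ethanol and water, since the spirit also carries acids, esters and possibly sugar or wood extractives.

Could that residue absorb the copper X-rays? Most congeners evaporate at 120 °C, while the copper stays. Even with sugar at 6 g/L, a 120 µL spot leaves only about 0.7 mg, spread over several square centimetres. Organic material attenuates 8 keV photons at roughly 10 cm²/g or less, so I estimate a loss below 1%. A 10% loss would take something like 10 mg per square centimetre, comparable to adding another sheet of filter paper. Trace iron or zinc won't matter either, as their main lines are resolved from copper's.

Could the spirit instead deposit its copper differently relative to the beam? Wetting and spreading depend mainly on the paper, volume, ethanol content and drying, all of which are closely matched. Organic acids could shift copper's movement a little, but an error of 0.5 mg/L would need about a 12% change in the amount under the beam. I wouldn't expect that from a dilute distillate dried quickly, with the dye showing where to centre the reading.

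I take the same spotting to mean that the standards get the same tint, so its small dilution cancels, as does the spot volume.

That leaves me with (1,000 − 200)/200, so I'd put 4.0 mg/L copper in the table. A 50 mL shot contains 4.0 mg/L × 0.050 L, which is 0.20 mg, or 200 µg, of copper.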